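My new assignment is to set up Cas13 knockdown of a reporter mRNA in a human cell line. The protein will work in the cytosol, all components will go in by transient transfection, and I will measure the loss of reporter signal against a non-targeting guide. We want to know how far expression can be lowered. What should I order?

Before anything else, I must put the guide in a U1 cassette. The customary U6 vector gives weaker reporter knockdown with both cytosolic CasRx and Cas13b, so I would underestimate what my spacer can do. With CasRx, U6 guides remain largely in the nucleus even though the protein is outside it, whereas capped U1 guides reach the cytosol. I suspect the same explanation for Cas13b, but the improvement holds whatever the reason.

My insert will begin with roughly 400 bp of human U1 promoter, followed by adenosine at +1. The spacer and direct repeat will replace the snRNA body. That includes removing stem-loop 4 and the Sm site, which would direct the RNA back into the nucleus. The native downstream region and 3′ box will close the insert.

Cas13b needs a 30-nucleotide spacer and an export tag. CasRx needs a 23-nucleotide spacer and no localisation signal, because an export tag weakens its knockdown. I will use Cas13b and order both targeting and control guides in the U1 format.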